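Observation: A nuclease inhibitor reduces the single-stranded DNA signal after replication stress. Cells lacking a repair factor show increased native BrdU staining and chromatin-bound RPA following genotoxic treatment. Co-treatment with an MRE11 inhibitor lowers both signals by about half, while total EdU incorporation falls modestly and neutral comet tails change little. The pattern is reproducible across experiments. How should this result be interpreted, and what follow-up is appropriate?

The simplest reading is that MRE11 generates part of the excess single-stranded DNA when the repair factor is missing. Unchanged neutral comets suggest that break levels are similar, but the substrate could still be stalled forks, gaps behind forks or resected breaks. The remaining signal may reflect incomplete inhibition, EXO1 or DNA2 activity, or helicase uncoupling.

The main alternative is that less replication means fewer affected forks. A modest EdU drop probably doesn't explain a halving, but check this first. Pulse with 10 µM EdU for 15 minutes before treatment, then compare RPA in cells matched for EdU intensity and DNA content. Include wild-type and complemented cells, and confirm with MRE11 knockdown, since inhibitors such as mirin have off-target effects.

Next, establish which strand is exposed. A 15 to 20 minute BrdU pulse just before stress reports nascent DNA, whereas labeling for a full cycle followed by a chase reports mainly parental DNA.

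Then locate the damage with fibers. Label with CldU and IdU before four to five hours in 4 mM hydroxyurea. Shortening rescued by both MRE11 inhibition and SMARCAL1 depletion supports degradation of reversed forks. If tracts labeled during treatment instead shorten with S1 nuclease (20 U/ml, 30 minutes), gaps are the likelier source. If both tests are negative, examine break resection by depleting CtIP, because comets can miss small numbers of breaks.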